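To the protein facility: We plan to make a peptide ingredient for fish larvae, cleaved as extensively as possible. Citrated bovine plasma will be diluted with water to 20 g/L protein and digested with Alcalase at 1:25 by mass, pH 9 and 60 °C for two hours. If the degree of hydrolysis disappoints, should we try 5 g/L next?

Your enzyme will receive an unpurified fluid, with everything dissolved in it. Such passengers can slow a reaction, so that good material looks poor. Extracts of sheep nasal swabs, for instance, can hinder PCR so badly that diluting them reveals more infected animals.

Dilution will help you much less. Your passengers are the plasma's small solutes, and because you dose enzyme by protein, their amount per unit of enzyme never changes. That may be why the suppression persists. You would gain a little and wrongly conclude that the proteins had no more to give.

Even at 5 g/L, dialysable components cost about a third of the measured hydrolysis, so try dialysis next. Use a membrane near 14 kDa, in the cold, and change the distilled water until it stays near 1 µS/cm. Remeasure protein, recalculate the enzyme dose, and digest alongside untreated plasma. Expect about 19% hydrolysis at either loading, against 10–13% without dialysis.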